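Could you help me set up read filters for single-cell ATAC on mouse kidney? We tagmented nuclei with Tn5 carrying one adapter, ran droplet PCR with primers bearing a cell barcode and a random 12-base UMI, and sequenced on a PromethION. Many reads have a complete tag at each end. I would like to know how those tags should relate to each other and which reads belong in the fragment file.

Keep the reads whose two UMIs match. They will probably be about four fifths of your dual-barcode reads, and rejecting them could cost half your usable data. Independent priming would predict matches at just 4^(−12), but each strand's adapters are complementary. They probably pair, letting an untagged 3′ end copy the strand's own barcode and UMI.

Extract both tags and reverse-complement one. Correct the cell barcodes against each other, setting aside irreconcilable pairs as possible chimeras. Next, plot the edit distance between the UMIs, and repeat after shuffling UMIs among reads within each cell. Put your cutoff between the peak at zero and the broad peak near 7–8, where few shuffled pairs pass. Exact matching would miss nearly 40% of true copies at 2% base error.

Let UMIs correct each other only within matched pairs, but retain unmatched and single-barcode reads too. Deduplicate by cell barcode and insertion coordinates.

The expected proportion rests on one platform, so use your histogram to establish the split for these kidney libraries.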